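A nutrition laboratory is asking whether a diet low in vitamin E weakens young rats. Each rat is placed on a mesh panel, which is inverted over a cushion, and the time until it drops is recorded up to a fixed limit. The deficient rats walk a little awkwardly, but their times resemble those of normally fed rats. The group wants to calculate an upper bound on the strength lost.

Recorded time equals the smaller of fall time and the limit. Fall time depends on strength relative to demand. Stillness, hooked hind paws and a wrapped tail reduce demand, so strength can drop substantially while time stays constant. Hence no sample size yields that bound.

It follows that we must observe the compensation, by scoring those behaviors on video, and restrict it, by timing hangs from one rod too narrow to walk on. Record hindquarter lifting and travel, treating escape as success. The rod also taxes coordination. This reasoning extrapolates from one mouse line, so confirm that practiced control rats succeed.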